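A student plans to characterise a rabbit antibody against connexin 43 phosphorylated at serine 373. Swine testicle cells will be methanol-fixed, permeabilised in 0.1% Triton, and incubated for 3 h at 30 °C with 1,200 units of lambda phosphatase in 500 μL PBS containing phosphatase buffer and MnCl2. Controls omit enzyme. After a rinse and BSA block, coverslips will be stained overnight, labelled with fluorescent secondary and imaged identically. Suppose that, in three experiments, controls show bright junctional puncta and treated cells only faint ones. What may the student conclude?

My first question is whether the enzyme could dim the puncta without removing phosphate, perhaps by binding connexin 43 and hiding or reshaping the epitope. Omitting enzyme does not formally exclude that. However, 1,200 units is roughly a few micrograms of protein at most, and it would have to occupy most epitopes through a rinse, a block and an overnight antibody incubation. Phosphatases ordinarily bind transiently and release their products, so persistent masking is far less likely than catalysis.

I also wonder about PBS, since phosphate can inhibit the enzyme and precipitate manganese. That would weaken the treatment, so it could explain residual staining but not the observed loss. With this much enzyme for three hours, substantial dephosphorylation is plausible, although Tris or HEPES would be a better buffer.

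Could the junctions simply have been lost? Both sets undergo the same fixation, detergent and warm incubation, so this would require something like substantial protease contamination, which is unlikely in a purified preparation. A total connexin 43 stain would be a convenient confirmation.

The student may conclude that the junctional staining is largely phosphorylation-dependent, as expected for an antibody against phosphorylated connexin 43. The faint remainder could be incomplete dephosphorylation or weak phosphate-independent binding. Because lambda phosphatase strips many sites on many proteins, assigning the signal specifically to serine 373 needs separate evidence, ideally loss of staining with an S373A mutant expressed in cells lacking endogenous connexin 43.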